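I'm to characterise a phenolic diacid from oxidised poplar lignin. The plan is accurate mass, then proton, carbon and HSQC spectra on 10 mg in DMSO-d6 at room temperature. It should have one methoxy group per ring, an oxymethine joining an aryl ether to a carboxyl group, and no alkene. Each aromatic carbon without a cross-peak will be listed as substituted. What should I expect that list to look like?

Every entry will rest on something I didn't see. That is safe only if a proton that is present always announces itself. Yet when a molecule shuffles between states at an awkward rate, the nuclei whose shifts change most can smear into the baseline, leaving a spectrum that looks perfectly clean.

That may be what happens in salvianolic-type acids, though the explanation hasn't been tested. In DMSO-d6 they can lose the oxymethine proton and the ring proton ortho to the ether. Carbon signals can go too, so agreement among my three spectra wouldn't reassure me. I can't be sure that a lignin fragment will do this, but it has the same linkage. I expect a list that is either right or too long, with any false entry probably near the ether. I could end up reporting a ring cross-link that the lignin never had.

So I'll borrow the rule for those acids: a C–H count in DMSO-d6 is only a minimum. I'll compare C–H plus exchangeable protons with the formula, without writing off any gap as hydroxyls. A ring doublet of doublets near 8 and 2 Hz with no meta partner would also warn me. If the count falls short, I'll add a few microlitres of D2O and recount, watching for new peaks. If gaps remain, I'll run HSQC and HMBC at about 328 K and take carbon shifts from the cross-peaks before listing any position as substituted.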